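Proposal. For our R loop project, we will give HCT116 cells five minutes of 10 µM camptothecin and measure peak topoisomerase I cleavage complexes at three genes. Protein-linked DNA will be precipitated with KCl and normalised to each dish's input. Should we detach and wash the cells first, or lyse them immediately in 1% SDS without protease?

Review. Unequal cell numbers need not concern you, given the input normalisation. Harsh extraction does raise the question of whether the target will survive, much as washing probably removes calmodulin from captured myosin motors. Such losses require an association that can come apart during processing. After camptothecin, RNA-DNA hybrids qualify: SDS leaves permanent nicks at trapped topoisomerase, probably allowing them to unwind, so hybrid measurements call for about 15 drug-free minutes of resealing.

Your readout, however, is the cleavage complex itself. The enzyme is covalently joined to DNA, and denaturation locks it there. Time spent detaching and washing would let it reseal and leave, erasing the peak. Lyse immediately in SDS, sonicate, and precipitate on ice with 0.1 volume of 2.5 M KCl.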